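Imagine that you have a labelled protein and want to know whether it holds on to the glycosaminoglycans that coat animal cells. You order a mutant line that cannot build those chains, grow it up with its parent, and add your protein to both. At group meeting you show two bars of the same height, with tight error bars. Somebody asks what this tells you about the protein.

Before you answer, stain the cells for heparan sulfate and examine them individually, at the passage you use for binding. Run 10E4 antibody on the cytometer with a viability dye and a secondary-only tube, giving trypsinised cells an hour to recover. You want a bright parent and a wholly negative mutant.

Why distrust a line you have just bought? It may carry cells that make the chains, and a few weeks can be enough for them to fill the flask. We do not know how commonly that happens, so look at your own. If half the cells bind like the parent, you lose half the difference between your bars. If nearly all do, you are effectively comparing the parent with itself, however tight your error bars are.

Should you see a positive population, subclone at 0.5–1 cell per well, check for single colonies, and stain about twenty. Freeze a negative clone and a positive sibling, then repeat the binding with that pair, restaining as you go. Until you have verified the cells, your answer at group meeting is that the result is inconclusive.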